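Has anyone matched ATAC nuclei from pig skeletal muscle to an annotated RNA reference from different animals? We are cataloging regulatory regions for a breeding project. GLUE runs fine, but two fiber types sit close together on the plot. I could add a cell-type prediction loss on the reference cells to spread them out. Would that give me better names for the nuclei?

It probably would not. Separating reference cells that way rarely improves ATAC labels, and in GLUE it tends to worsen them, shared types included. Keep the integration unsupervised and let each nucleus's 30 nearest reference cells vote afterward.

The effect depends on the method, and evidence outside humans and mice is thin. To check yours, compare runs with and without the loss, matching seeds and readout. Score average per-type recall on independently annotated ATAC nuclei from pigs unused in tuning. Accept the change only if it wins by more than reruns vary.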